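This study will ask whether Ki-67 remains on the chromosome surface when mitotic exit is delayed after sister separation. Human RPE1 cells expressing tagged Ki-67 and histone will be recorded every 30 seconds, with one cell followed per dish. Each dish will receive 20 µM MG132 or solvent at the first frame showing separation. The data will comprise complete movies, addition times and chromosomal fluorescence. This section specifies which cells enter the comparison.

The use of RPE1 cells makes dosing at onset appropriate, because MG132 takes effect in them before the remaining cyclin B is lost. Selecting cells that separate about 30–60 minutes after a shared dose is necessary in slowly responding Drosophila S2 cells, but that delay does not apply here. We will therefore dose as scheduled and align movies to separation. Cells dosed late will be excluded. Treated cells will count as arrested if their chromatids stay separated and condensed after controls have reformed nuclei, and their Ki-67 traces will be compared with control anaphases.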